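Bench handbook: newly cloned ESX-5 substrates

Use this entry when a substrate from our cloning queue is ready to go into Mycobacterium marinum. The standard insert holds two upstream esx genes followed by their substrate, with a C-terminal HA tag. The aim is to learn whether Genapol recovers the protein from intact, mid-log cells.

1. Build a control lacking the esx pair. In this host, a YxxxD/E mutant can lose release yet stay extractable, whereas pair deletion removes both signals for the one substrate characterised.
2. TCA-precipitate both cultures' supernatants to measure release separately.
3. Rotate cells in 0.5% Genapol X-080/PBS for 30 minutes at room temperature, then pellet them to recover extract.
4. Blot all three fractions, including GroEL for lysis and PE_PGRS for secretion and extraction.
5. Dilute the intact sample to match cellular HA levels, since expression may differ. Adopt the deletion control when only the intact extract shows HA.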